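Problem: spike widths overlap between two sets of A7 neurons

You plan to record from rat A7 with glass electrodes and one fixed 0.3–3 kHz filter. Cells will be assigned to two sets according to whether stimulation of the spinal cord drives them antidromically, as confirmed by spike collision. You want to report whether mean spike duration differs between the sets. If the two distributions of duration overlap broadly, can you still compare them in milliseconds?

In ordinary rat A7 spikes, the time to the trough grows in proportion to the duration of the first phase, whereas putative noradrenergic spikes have a trough later than that proportion predicts. The two classes overlap in width, which is why dividing trough time by first-phase duration helps when waveform must decide which class a cell belongs to.

Here, spinal stimulation decides membership. Width is the outcome, so overlap cannot put a cell in the wrong set. A ratio would also answer a different question, since a spike stretched evenly in time keeps the same ratio.

Average the spikes from each cell and turn the main peak upward. Measure from onset to the trough after that peak, using the same onset rule throughout. Plot one value per cell, and estimate the difference between the means with a confidence interval that accounts for cells sharing an animal. Name the sets by their response to stimulation, and report the comparison in milliseconds as planned.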